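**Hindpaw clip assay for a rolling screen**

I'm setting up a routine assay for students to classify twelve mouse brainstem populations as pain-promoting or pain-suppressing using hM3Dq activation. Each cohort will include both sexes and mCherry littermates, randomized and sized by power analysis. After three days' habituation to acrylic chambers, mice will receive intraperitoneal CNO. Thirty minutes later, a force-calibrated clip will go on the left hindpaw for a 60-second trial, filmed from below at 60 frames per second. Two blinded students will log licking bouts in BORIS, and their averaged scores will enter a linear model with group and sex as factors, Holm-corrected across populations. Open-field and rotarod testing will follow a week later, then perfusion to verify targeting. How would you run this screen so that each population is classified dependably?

Between the clip and our spreadsheet, a pain signal has to become one particular movement. The input looks well controlled, since force is calibrated and the mice are habituated. Thirty minutes is a reasonable interval for CNO, and although some converts to clozapine, the mCherry littermates share that exposure. Filming from below at 60 frames per second should capture licking well.

The weak point comes when the mouse chooses its response. It can lick, but it can also bite the clip, shake or guard the paw, run, jump or freeze. These actions compete for the same 60 seconds, and brainstem circuits help select among them. If activation intensifies pain and turns licking into frantic escape, we record less licking and call that population pain-suppressing. If it causes freezing or disrupts mouth movements, we reach the same label with pain unchanged. Both students could agree perfectly, because the displaced response never enters their logs.

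Would the later tests rescue us? Open field and rotarod can reveal sedation or poor coordination, but only while the neurons are activated, and the original CNO will be long gone after a week. Even with another dose, they would miss a switch to escape that appears only when the clip is attached. Histology confirms which cells we targeted, but cannot resolve that ambiguity. Fortunately, the missing behaviour is already on our videos.

I would run the screen with two precautions. First, we should score biting, shaking, guarding, escape and immobility alongside licking, under a preset rule that assigns a pain label only when the overall response rises or falls. Populations that trade one behaviour for another should be reported as changing response style. Second, we should specify that motor testing uses the same CNO dose and delay. I am quite confident that licking alone risks reversed classifications, though I cannot say how many of the twelve would be affected.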